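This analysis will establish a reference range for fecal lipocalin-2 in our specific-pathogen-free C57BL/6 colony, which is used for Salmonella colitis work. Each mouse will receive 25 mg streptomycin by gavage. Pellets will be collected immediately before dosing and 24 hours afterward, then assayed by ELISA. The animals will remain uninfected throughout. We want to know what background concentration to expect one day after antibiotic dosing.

A hurried interpretation would treat low lipocalin-2 values as evidence that streptomycin had failed and should be replaced. That concern belongs to infected animals. When mice with a resident microbiota receive SPI-2-deficient Salmonella, streptomycin pretreatment can permit dense colonization with little day-one inflammation, and ampicillin is the better choice for a resistant strain. The mice in this plan receive no Salmonella. Neither antibiotic alone raises the marker over this interval, so low readings are the background we intend to describe.

Concentrations will be read from the standard curve, corrected for dilution and expressed as nanograms per gram of feces. We will plot each animal's paired values on a logarithmic scale and report the median and range at both times. Samples below the quantification limit will be reported as such. Any value above the working inflammation threshold of 200 ng/g will prompt a repeat assay and a health check.

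We will retain streptomycin and use the 24-hour values as the colony's uninfected reference range.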